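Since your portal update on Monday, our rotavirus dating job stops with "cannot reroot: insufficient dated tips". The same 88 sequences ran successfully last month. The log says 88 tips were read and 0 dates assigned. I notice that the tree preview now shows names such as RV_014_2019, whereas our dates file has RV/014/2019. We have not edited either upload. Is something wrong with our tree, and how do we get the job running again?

Your tree is very probably fine. The names no longer match: the tree tips now have underscores while the dates file has slashes, so none of the 88 tips receives a date and rerooting fails. The timing suggests that the update began replacing slashes on tree import, though I can't confirm that from here.

The quickest fix is to make the dates file match the preview:

1. Copy the dates file and replace slashes with underscores in the name column only, so that RV/014/2019 becomes RV_014_2019. Avoid replacing throughout the file, which would also alter any dates written with slashes.
2. Check that all 88 names are still unique, and compare a few with the preview for other changes, such as replaced spaces.
3. If the job also uses an alignment, give its headers the same names.
4. Upload the revised files and submit a new job with last month's settings, since restarting the old one may reuse its inputs.
5. Confirm that the log shows 88 tips read and 88 dates assigned.

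If only some dates are assigned, the remaining names probably contain another altered character. If the count stays at zero, check that the name and date columns are being recognised, and save the file as plain CSV or TSV, as the portal requires, with dates as YYYY-MM-DD. Use a text editor, because Excel can silently reformat dates.

Once it runs, the rate and root date should closely match last month's. If they differ noticeably, check whether the update also changed the default settings.

It is worth sending portal support both job IDs, the log and your example pair of names, as names ought to be handled consistently across uploads. If you are still blocked and need results soon, TreeTime will run locally on your original files and should take only minutes for 88 sequences.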